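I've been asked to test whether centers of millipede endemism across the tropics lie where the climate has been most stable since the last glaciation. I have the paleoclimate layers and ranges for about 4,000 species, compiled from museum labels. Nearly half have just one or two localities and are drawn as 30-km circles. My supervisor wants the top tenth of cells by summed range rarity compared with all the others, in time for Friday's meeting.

I need trustworthy centers first. Those circles mostly understate ranges, so weighting by 1/A, with A as range area, would turn collecting sites into centers, and I'd be testing where collectors went. I'll use 1/(A + c), starting at c = 60,000 km², about twenty circles' worth. A constant near one circle's area would leave the artifacts standing. That starting value is unvalidated, so I'll map widely spaced values from 0 to 120,000 km² and keep the smallest at which isolated specks largely fade while small, well-documented centers survive. Then I'll bring in climate.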